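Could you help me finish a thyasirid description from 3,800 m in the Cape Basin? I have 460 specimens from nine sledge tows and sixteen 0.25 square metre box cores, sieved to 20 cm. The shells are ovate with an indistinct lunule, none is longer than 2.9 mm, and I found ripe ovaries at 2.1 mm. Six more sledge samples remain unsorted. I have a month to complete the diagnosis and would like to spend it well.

Most people would sort the remaining sledge samples and, finding nothing bigger, write "minute." But sledges skim the surface, so those samples repeat the same bias. Ripe ovaries do not settle it either, because size and shape can change after maturity.

Spend most of your month on regional collections from trawls that dug in and filled with sediment. Examine every large thyasirid, whatever its label, and test matches by prodissoconch or DNA, since bigger individuals may be more angular with a clearer lunule.

Then compare lengths across gears, noting depth and area sampled, and check whether proportions are still shifting in your largest shells. Your cores cover 4 square metres, giving a 95% upper limit of about 3/4, or 0.75 large animals per square metre. That ignores patchiness and everything below 20 cm.

Overlooked adults are known from only a few cases, and deep hauls with the same ceiling would support "minute." If none are available, write: "Available shells reach 2.9 mm, with ripe ovaries at 2.1 mm. Larger animals may have been missed, and full-grown size and form await confirmation."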